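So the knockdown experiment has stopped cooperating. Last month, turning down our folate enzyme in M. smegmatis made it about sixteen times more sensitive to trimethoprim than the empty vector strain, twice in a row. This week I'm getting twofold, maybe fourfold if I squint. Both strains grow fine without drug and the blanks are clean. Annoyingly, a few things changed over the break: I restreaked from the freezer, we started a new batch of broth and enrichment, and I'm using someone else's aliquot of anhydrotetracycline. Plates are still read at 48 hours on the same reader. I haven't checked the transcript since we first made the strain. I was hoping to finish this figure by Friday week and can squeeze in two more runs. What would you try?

I'd suspect the borrowed anhydrotetracycline first, since it is light sensitive and may not be the concentration you're used to. Next is the restreak, because knockdown strains readily lose repression and you may have picked an escaper. Third is the medium, where a new batch could alter inducer availability or supply metabolites that ease folate stress. Check your raw MICs now: if the empty vector's has also moved, look harder at the medium, inoculum or trimethoprim stock.

Today, make fresh anhydrotetracycline from powder and freeze it in foil-wrapped, single-use aliquots. Streak your earliest stock on selection, since colonies take about three days, and hunt down any old broth and enrichment.

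Use the first run to separate the causes. Test the current knockdown and empty vector with fresh versus borrowed inducer, in both old and new medium (or another lab's lot). Add three colonies from the early stock with fresh inducer, and include uninduced controls. Use last month's inducer concentration, typically 100 ng/mL, plus one row at double that. Match last month's inoculum and pre-induction time, using log-phase cultures, because existing enzyme takes several generations to dilute out.

If fresh inducer restores the shift, discard the aliquot. If only the early colonies work, freeze and use those. If only the old medium works, finish with it and note the lot dependence. Save induced and uninduced pellets from this run so you can check the transcript against sigA without spending another.

Use the second run for the figure, with three independent cultures in the winning condition. If nothing wins, let the qPCR decide. Poor repression calls for fresh transformants, which are worth starting now as insurance. Good repression calls for trying about 18 hours of pre-depletion before adding drug, reported separately from last month's runs if that changes the protocol.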